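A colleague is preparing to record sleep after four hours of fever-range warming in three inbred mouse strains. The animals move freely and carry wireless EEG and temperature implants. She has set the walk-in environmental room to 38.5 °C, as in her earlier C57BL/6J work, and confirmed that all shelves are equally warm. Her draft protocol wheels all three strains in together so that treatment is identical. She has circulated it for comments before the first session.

The shelf check is useful, but identical air does not ensure identical body temperature. A room at 38.5 °C brings C57BL/6J to 39.5 °C while pushing C58/J above 40 °C. That strain, although cooler at rest, needs about 33.5 °C. A similar five-degree mismatch here would endanger animals and confound the sleep comparison.

She should first take two or three mice of each unfamiliar strain into the room at roughly 33.5 °C. She should read the implants every five minutes until stable and at least every twenty afterwards, raising the room by 0.5–1 °C only following a plateau below target. Any mouse approaching 40 °C calls for less heat, and 40.5 °C or distress calls for removal and cooling, under rules agreed with the veterinarian.

Once every trace stays at 39.5 ± 0.5 °C, she can schedule the strains separately and report their settings. The reference values are one laboratory's subcutaneous measurements, so her own implants must confirm what works in this room.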